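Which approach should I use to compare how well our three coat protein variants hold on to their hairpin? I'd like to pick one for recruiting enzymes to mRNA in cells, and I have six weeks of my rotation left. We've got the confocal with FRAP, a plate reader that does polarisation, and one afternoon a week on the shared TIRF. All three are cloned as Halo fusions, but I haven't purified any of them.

Use FRAP in cells. Your constructs are ready, it measures retention where you'll need it, and purifying three proteins could eat most of your six weeks.

Coexpress each variant with a reporter carrying an array of its hairpin, ideally 24 copies, somewhere that stays still, such as a bright transcription site or a membrane-anchored mRNA. Label with about 100 nM Halo ligand for 30 minutes, wash, and choose dim cells with similar expression. Bleach the spot and image several times a second at first, since PP7 coat protein can leave a hairpin within seconds in cells despite nanomolar affinity, and yours may too. Then image every 10 to 20 seconds until recovery plateaus, for up to ten minutes. Aim for 15 to 20 cells per variant over three days, correcting for imaging bleach with unbleached spots.

Compare recovery half-times and unrecovered fractions. Bleach a spot-free region too, to check that diffusion is much faster. Anchored mRNA is the cleaner option, because new RNA also drives recovery at transcription sites and can make tight binders look alike. Pick the slowest exchanger that doesn't aggregate, and keep the last two weeks to test it with your enzyme attached.

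Use the TIRF afternoons for single-molecule dwell times if the spots are too dim for FRAP, recovery is too fast to separate from diffusion, or two variants tie. Use one hairpin on an anchored mRNA, about 1 nM ligand and frames around a tenth of the dwell time, and vary laser power to rule out bleaching. Polarisation is worth adding only if someone can hand you purified protein, in which case chase a fluorescent hairpin with excess unlabelled hairpin to get off-rates, though these may be much slower than in cells.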